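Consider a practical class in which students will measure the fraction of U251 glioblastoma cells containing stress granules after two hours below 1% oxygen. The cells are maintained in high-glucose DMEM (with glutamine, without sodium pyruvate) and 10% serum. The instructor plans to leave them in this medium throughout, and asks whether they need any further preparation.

No medium change is needed. The concern arises with Neurobasal growth medium, which may block hypoxic granules, so a weak response there warrants a repeat in pyruvate-free DMEM. These cells already grow in that DMEM, where U251 responds robustly within two hours, serum included.

The class should proceed as planned. Students remove half the medium, flush with nitrogen for ten minutes, and reflush after an hour. Because the granules dissolve within 15–30 minutes in air, they fix immediately at two hours, then score TIAR and G3BP2 foci against normoxic controls.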